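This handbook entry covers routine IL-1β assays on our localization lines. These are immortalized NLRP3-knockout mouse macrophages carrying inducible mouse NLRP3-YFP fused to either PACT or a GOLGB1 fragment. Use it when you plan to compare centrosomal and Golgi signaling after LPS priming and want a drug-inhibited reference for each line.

The IL-1β in these assays appears because newly made fusion protein clusters and signals without a trigger. MCC950 makes a poor reference, since it barely affects the PACT fusion and only mildly inhibits the GOLGB1 fusion.

1. Use oridonin (0.5–2.5 µM), CY-09 (1.56–6.25 µM) or RRx-001 (0.1–0.5 µM), because each suppresses both fusions dose-dependently. This choice matters most.
2. Run R258W or nigericin-stimulated wild type alongside, to show that the drug is active.
3. Keep to doses that spare a trimerized pyrin domain. It needs no NACHT, so inhibition there suggests effects on priming, viability or downstream events.
4. Dose 30 minutes ahead of LPS and inducer, because later treatment may not reverse established signaling.
5. Assay supernatants by ELISA at about 11 hours. Calculate 100 × treated/vehicle within each line, as their outputs may differ.
6. Test NACHT dependence with a Walker A mutant of the fusion, which cannot bind ATP. Lost activity at similar expression shows that NACHT is required. Never record MCC950 resistance as NACHT bypass.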